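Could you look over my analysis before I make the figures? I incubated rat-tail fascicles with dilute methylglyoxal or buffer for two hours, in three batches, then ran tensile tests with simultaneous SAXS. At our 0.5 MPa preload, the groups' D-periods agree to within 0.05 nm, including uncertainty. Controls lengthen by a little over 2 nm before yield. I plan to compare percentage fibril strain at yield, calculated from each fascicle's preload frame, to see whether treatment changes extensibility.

Go ahead with percentage strain. It becomes misleading when treatment shifts the starting period by an appreciable part of the extension to yield, as concentrated methylglyoxal can, because starting shorter then looks like finishing longer. Your groups start within 0.05 nm of each other, which is negligible against more than 2 nm of travel.

Calculate 100 × (D_yield − D₀)/D₀ using each fascicle's own preload period as D₀. Apply one yield definition throughout, include batch as a factor, and report the group difference with its confidence interval.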